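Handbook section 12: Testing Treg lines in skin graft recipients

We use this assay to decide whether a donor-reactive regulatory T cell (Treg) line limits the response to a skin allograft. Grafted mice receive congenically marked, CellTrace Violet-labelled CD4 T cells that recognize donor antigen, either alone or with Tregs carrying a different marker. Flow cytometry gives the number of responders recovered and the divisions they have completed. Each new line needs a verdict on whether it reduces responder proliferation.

Most people would first take the graft-draining node on day 3. That can make a good line look stimulatory, because divided responders leave control nodes while Tregs appear to hold them back.

1. Harvest three to five mice per group on each of days 3, 4 and 5, since the comparison can reverse overnight. Graft timing may differ, so adjust with a responder-only pilot covering early division, splenic arrival and falling node counts.
2. Take draining node, spleen, graft and a distant node to find the emigrants.
3. Count responders absolutely, excluding Tregs, because percentages shift with other populations.
4. Compare dye profiles by organ and day. Precursor correction cannot restore departed cells.
5. Stain for Annexin V, viability and, in Th1 responses, CXCR3, since death or poor homing also lowers counts.
6. Read the organs together. Lower counts across sites, less dilution and unchanged death support suppression. Extra divided cells in the node with fewer elsewhere suggest retention.

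Retention is inferred from limited evidence. Check whether the proliferation deficit persists when both groups receive the egress blocker FTY720.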